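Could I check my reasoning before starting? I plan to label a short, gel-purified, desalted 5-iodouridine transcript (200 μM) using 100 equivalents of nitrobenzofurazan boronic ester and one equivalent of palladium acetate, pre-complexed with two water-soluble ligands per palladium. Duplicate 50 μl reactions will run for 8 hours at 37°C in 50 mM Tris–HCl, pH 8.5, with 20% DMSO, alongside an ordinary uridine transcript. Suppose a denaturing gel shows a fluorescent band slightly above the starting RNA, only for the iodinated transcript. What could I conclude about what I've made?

The design is a Suzuki–Miyaura coupling, in which palladium inserts into the carbon–iodine bond and joins the dye-bearing group to C5 of uracil. The added bulk should slow a short RNA slightly on a denaturing gel.

One concern is backbone cleavage during eight hours in warm, alkaline buffer. At pH 8.5 and 37°C without added magnesium, however, spontaneous cleavage should affect only a small fraction of a short transcript, and one equivalent of ligand-bound palladium is unlikely to make it extensive. Fragments would also generally run faster than the starting RNA, so cleavage explains a discrete, slower band poorly.

The dye might instead stick to the RNA or react elsewhere on it. Noncovalent association should largely be lost under denaturing conditions, and either process should also label the ordinary uridine transcript. A dark control lane, with RNA confirmed by staining, therefore ties the labelling to the iodine.

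The remaining risk is reading one fluorescent band as one pure product. Unreacted RNA and RNA that has simply lost its iodine, a common side product of palladium coupling, are both nonfluorescent and could make up a substantial share. Isomers would probably migrate together, which matters if the boronic ester has a vinyl linker that could give cis and trans products. If the transcript contains several iodouridines, the band also would not establish how many had reacted.

The supported conclusion is that at least some apparently full-length RNA has been covalently labelled with nitrobenzofurazan in an iodine-dependent reaction, almost certainly the intended C5 coupling. The plan is sound for showing this. Conversion can be estimated by imaging total RNA, while a claim of a single, defined product would need HPLC and mass spectrometry, bearing in mind that mass alone cannot distinguish isomers.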